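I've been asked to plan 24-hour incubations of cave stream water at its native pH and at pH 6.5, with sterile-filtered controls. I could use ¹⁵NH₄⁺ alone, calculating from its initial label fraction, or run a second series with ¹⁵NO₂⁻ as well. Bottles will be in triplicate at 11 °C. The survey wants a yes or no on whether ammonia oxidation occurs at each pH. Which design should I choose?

The simpler design freezes a quantity that may drift, which pushes error into the estimate. Polymer physicists who assume that a slipping film doesn't slip get too low a viscosity that way. Here, regenerated ammonium may well dilute the label, perhaps unequally, and could create a false 10–15% difference between treatments despite excellent replicates.

But that misleads only someone interpreting the sizes of the rates, and I'm reporting presence. Unlabelled ammonium can't create excess ¹⁵N in the products, and losing even a third of a clear signal leaves a yes as a yes.

I'll use ¹⁵NH₄⁺ alone, and report oxidation wherever ¹⁵N in nitrite plus nitrate rises clearly above the controls.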